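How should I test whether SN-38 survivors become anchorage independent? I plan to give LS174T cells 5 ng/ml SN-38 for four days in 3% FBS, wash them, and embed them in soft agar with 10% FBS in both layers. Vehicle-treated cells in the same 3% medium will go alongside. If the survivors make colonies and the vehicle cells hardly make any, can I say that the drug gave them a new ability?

Add a second untreated control, kept in 10% FBS until harvest. Untreated LS174T cells grow in agar after 10% FBS but, anecdotally, do poorly after about five days in 3%, even with 10% in the agar. Your schedule does leave some survivors able to form colonies while matched controls form few or none, but SN-38 may only be preserving or restoring something the line can already do.

Keep your 3% vehicle arm, since it measures the drug's effect under your treatment conditions. Harvest all arms the same way and seed 5,000 viable cells per well of a 96-well plate. The 10% control is working if it reliably gives colonies within 10 to 20 days.

Then compare the two untreated arms. If their counts are similar, your original design is enough for this schedule. If the 3% arm falls short, keep both and add cells treated with SN-38 in 10% FBS. Claim a gain over the line's normal ability only if those cells outgrow the untreated 10% control.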